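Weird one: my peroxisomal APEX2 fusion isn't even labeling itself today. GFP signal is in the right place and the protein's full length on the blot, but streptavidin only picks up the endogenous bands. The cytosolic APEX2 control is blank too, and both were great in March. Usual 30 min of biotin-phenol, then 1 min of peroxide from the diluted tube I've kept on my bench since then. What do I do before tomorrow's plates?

Throw out the diluted peroxide and make it fresh tomorrow. Dilute hydrogen peroxide decomposes on the bench, and two constructs failing together points to a shared reagent. Your fusion is intact and correctly localized, and the endogenous bands show that the streptavidin detection works.

Use a refrigerated 30% stock, which is about 10 M, preferably from a recently opened bottle. Just before labeling, add 10 µl to 990 µl of PBS to make 100 mM, then dilute that 1:100 onto the cells for 1 mM final, swirling immediately. Keep your 30 minutes of biotin-phenol at the usual 500 µM and the one-minute pulse. Quench with three quick washes of PBS containing 10 mM sodium ascorbate, 5 mM Trolox and 10 mM sodium azide, also made fresh.

You can check this today in five minutes. Put a little diluted HRP conjugate into the luminol half of a two-part ECL kit, leaving out the kit's peroxide half. Split it three ways, add old peroxide, fresh peroxide at the same nominal concentration, or water, and image them together. Strong light from the fresh sample and little from the old confirms it. If you have a spare well of the cytosolic control, labeling it with fresh peroxide is even better, because that tests the whole reaction.

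If fresh peroxide doesn't rescue the control, suspect the biotin-phenol next. Thaw an unused aliquot and make sure it dissolves completely in prewarmed medium, since it can precipitate when the DMSO stock goes in. Also check that no quencher reaches the cells before the peroxide. If both reagents are good, try Amplex UltraRed with peroxide on the cells to test APEX2 activity independently of biotin-phenol. Poor activity would make me look at heme supply, particularly if you've changed serum.

Tomorrow, include the cytosolic control and a no-peroxide well. Freeze the quenched pellets at minus 80 °C and blot a small portion before spending any beads on them.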